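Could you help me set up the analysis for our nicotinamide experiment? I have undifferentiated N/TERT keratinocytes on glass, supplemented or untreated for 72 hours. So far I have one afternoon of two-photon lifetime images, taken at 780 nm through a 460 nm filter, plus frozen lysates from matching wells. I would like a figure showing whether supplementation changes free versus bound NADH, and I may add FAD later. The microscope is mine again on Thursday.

Use Thursday to collect fresh images at a shorter wavelength, which will help more than any refitting. Your cells are full of keratin, and its fluorescence passes your filter. With a lifetime of approximately 1.5 ns, it gets filed under bound NADH and drags the free-to-bound ratio down. You cannot reliably crop it out, because it shares pixels with mitochondria.

**First, change the excitation.** Work within 720–750 nm and keep detection around 450–470 nm. Your present setting sits where keratin interference begins to soar. For FAD, 900 nm with emission above 510 nm is a starting point that you would have to validate.

**Second, confirm your choice.** Bring NADH solution, keratin solution, a roughly equimolar blend, your cells, and some fibroblasts. Record each at 725, 750, 780, 800, and 810 nm. The solutions show how keratin behaves on your equipment. Suspect it in your cells if their lifetime heads toward 1.5 ns while the fibroblasts' does not. Settle on one wavelength before that increase.

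**Third, fit the decays.** Convolve a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with your instrument response. Clean residuals will not tell you that keratin is gone, and a third component probably will not find it.

**Fourth, build the figure.** Plot each group's distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It is steadier than the individual parameters, though keratin is still in it. If you show a₁/a₂, label the axis "apparent free-to-bound ratio."

**Fifth, run the keratin controls.** Immunoblot those lysates, because any effect of nicotinamide on keratin levels could look metabolic. If you can, add keratin 5 or 14 siRNA and a non-targeting control. A faster mean decay after knockdown suggests lingering interference, but please don't subtract it, as knockdown might also shift metabolism, viscosity, or pH.

This advice draws mainly on solutions and flat cultures, and keratin's exact share of the cellular signal remains unknown.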